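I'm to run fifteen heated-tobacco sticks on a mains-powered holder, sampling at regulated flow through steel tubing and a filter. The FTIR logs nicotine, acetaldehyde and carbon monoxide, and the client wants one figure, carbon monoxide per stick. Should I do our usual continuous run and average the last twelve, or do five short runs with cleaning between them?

A fading battery would be the obvious worry, but this holder runs on mains.

I'm more interested in all that aerosol sharing one path, since surfaces can withhold molecules from a passing stream. Beads used to hold vesicles do this to added RNA, retaining some even through washing. My tubing and filter may well collect condensate, the probable reason nicotine can read progressively lower and later. For a nicotine yield, I'd trust only the earliest sticks on a clean path.

But to bias my answer, the deposit must take up the compound I'm reporting. Carbon monoxide neither condenses here nor dissolves appreciably in such a film. Nicotine could sag all afternoon without changing the client's figure. I'll do the continuous run and average the last twelve.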